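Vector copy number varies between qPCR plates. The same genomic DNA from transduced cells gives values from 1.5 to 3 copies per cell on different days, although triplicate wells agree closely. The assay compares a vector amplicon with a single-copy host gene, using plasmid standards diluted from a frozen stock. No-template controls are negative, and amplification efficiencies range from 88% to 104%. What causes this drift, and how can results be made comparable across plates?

The likeliest cause is the plasmid standard curves changing between runs. Tight triplicates only show good pipetting within a plate, whereas any error in a curve shifts every sample together.

- Dilute plasmid sticks to tubes and suffers with freeze-thawing. Use one linearized plasmid carrying both amplicons so dilution errors cancel, store concentrated single-use aliquots, and dilute freshly in low-bind tubes with carrier, such as 10 ng/µl tRNA.
- Fitted slopes are varying. A spread of 88% to 104% can produce a twofold error when samples lie far from the curve's centre. Use five or six points bracketing your samples, and require 90% to 110% efficiency, with the two assays within about five points.
- Automatic thresholds can add drift, particularly if you reuse curves. Fix the threshold for each assay and run both on the same plate, ideally duplexed.

To check, recalculate your existing plates using only the vector minus host Ct difference. If that is steady, the standards are responsible. If it also moves, look at thresholds, reagent lots and poorly mixed genomic DNA.

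For comparability, put aliquoted DNA from a clone of known copy number on every plate and normalize to it, with a second known sample as a control. Remember that a diploid host gene counts twice per cell. If drift persists, ddPCR removes the need for standard curves.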